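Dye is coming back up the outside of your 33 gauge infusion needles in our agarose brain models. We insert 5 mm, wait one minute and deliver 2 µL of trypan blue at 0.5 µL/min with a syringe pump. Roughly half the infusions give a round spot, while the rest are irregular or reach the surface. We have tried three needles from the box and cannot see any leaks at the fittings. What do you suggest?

The likeliest cause is gel plugging the tip during insertion. Pressure builds until the plug releases, and the burst splits the gel or opens a path up the needle. That would explain the mix of round and irregular spots with all three needles. Prime until a drop appears, wipe it off, and run the pump at about 0.1 µL/min on the way in to keep the opening clear. Then infuse at 0.1 to 0.2 µL/min for a few minutes before stepping up towards 0.5. Use a 10 or 25 µL gastight syringe with short, stiff tubing and no bubbles, since trapped air makes bursts worse.

The next possibility is a poor seal along the track, caused by sideways movement. Insert with a manipulator exactly along the needle's axis, secure the dish and tubing, and wait five minutes before infusing. Keep sites at least 5 mm apart, and leave the needle in for five minutes afterwards so that withdrawal doesn't draw dye up.

The gel itself may also tear too easily or vary between sites. We suggest 0.6% agarose, fully dissolved, set for about two hours and used the same day. Keep it covered, and cast it at least 15 mm deep.

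To tell these apart, film a few infusions from the side with your present settings. A delay followed by a sudden burst indicates plugging, dye climbing steadily from the start indicates a poor seal, and a thin sheet means the gel has split. You can also cast gel around a clamped, primed needle. If those infusions are consistently round, insertion is the problem, and if not, lower the rate and remake the gel.

If insertion is the problem and your needles are blunt, try a sharp bevel. Blunt tips can leave branched, conical cracks in agarose, which dye could follow. Tip effects vary between labs and are uncertain at this needle size, so compare the dyed tracks from both tips before switching.

If reflux persists, stay at 0.1 to 0.2 µL/min throughout, or make a stepped cannula by gluing a close-fitting sleeve over the needle with 1 to 2 mm of tip exposed. The step helps stop dye travelling further up the shaft.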